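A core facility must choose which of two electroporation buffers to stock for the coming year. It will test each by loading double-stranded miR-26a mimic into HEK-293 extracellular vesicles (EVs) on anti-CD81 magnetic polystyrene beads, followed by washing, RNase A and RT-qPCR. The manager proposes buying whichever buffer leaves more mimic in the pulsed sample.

**1. Why could this select the wrong buffer?**

Mimic adsorbs to the beads and partly survives cleanup. RT-qPCR counts it along with cargo, masking the pulse's contribution.

**2. How should the test change?**

Before adding mimic, block the EV-beads with 25 µg/mL poly(A) carrier RNA in each buffer for 5 minutes at room temperature. This lowers the background. Retain the RNase digestion.

**3. Which result should decide the purchase?**

Give each buffer its own identically blocked and digested unpulsed control. Normalize mimic to U6, and stock the buffer with the higher pulsed-to-unpulsed ratio.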